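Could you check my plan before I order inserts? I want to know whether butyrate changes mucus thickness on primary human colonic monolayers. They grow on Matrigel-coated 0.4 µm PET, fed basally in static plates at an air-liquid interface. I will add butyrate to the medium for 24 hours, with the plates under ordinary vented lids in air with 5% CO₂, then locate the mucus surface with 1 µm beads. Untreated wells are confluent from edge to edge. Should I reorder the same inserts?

Your vented lids keep the apical surface in air throughout, so reorder the same inserts. Matrigel-coated 0.4 µm PET becomes unreliable when an air-liquid culture is made anaerobic on top, especially with bacteria added. That situation calls for an anchored collagen film on 8 µm PET, but aerobic cultures like yours do well on the standard support. Run butyrate and vehicle wells from the same donor and seeding, and confirm coverage at the end. Measure the bead-to-cell distance at matching central and edge positions, and compare groups with each insert as one replicate.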